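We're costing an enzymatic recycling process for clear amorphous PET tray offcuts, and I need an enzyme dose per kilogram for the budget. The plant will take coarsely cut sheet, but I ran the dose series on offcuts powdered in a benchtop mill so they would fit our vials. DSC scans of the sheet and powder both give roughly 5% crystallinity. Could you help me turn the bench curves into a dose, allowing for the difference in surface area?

Start by measuring how tall the glass-transition step is in the first heating of both sheet and powder. It counts only mobile amorphous PET, which milling can convert to a more enzyme-resistant rigid amorphous form with no rise in crystallinity. An area correction would carry that hidden difference into your budget.

1. On calibrated triplicate scans, extrapolate the flanking baselines to the transition midpoint, staying clear of peaks. Divide the offset in W/g by the ramp in K/s for ΔCp.
2. Take ΔCp/(0.405 J/(g·K)) as the mobile fraction. At 5% crystallinity, the rigid fraction is 0.95 minus that value.
3. Compare powder with sheet. Five percentage points is a tentative allowance for either fraction, so check it against your replicates.
4. If they match, proceed with your estimate. If mobile material has become rigid, freeze fresh offcuts in liquid nitrogen, mill them cold, recheck them and repeat the dose series.

Don't enter the mobile fraction as a maximum yield, because conversion can exceed it. Confirm the final dose on cut sheet, as bulk scans can miss surface changes.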